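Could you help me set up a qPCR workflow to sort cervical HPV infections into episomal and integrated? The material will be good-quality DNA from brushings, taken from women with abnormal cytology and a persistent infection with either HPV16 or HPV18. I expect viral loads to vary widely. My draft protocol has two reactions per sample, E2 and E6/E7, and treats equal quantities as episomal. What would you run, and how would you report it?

Run six reactions, comparing E1, E2, E4/E5, L2 and L1 each with E6/E7, and call integration when any one of them falls. A ratio is blind to breaks beyond its amplicons. Your draft would label about a quarter of integrations episomal, most of them broken outside E2. The wider panel brings that under a tenth at almost no cost in specificity.

1. Design products of 1–2 kb that together cover E1 through L1. This coverage matters most. Short products leave gaps, so I would not count on the same benefit from them. Use genotype-specific primers, hydrolysis probes and a standard curve for every target.

2. Test about ten replicates of intact HPV plasmid in human DNA, a known integrant such as SiHa for HPV16, and 30–50 of your samples with normal E2 ratios. If the intact material reads under 0.9, correct the amplification or adjust the threshold before going further. Sequence the junctions of a few samples with reproducible drops outside E2.

3. Divide each region's copy number by that of E6/E7, and score any value under 0.9 as integration. You may describe 0.1–0.9 as mixed and lower values as integrated, though that subdivision is only a working convention.

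4. Estimate load against a single-copy human gene. About one viral copy in ten must be disrupted to trigger a call. Beyond roughly 40 copies per cell, expect the panel to miss a quarter of integrations, and E2 alone more than half.

5. If ligation-mediated PCR finds no junction in a positive sample, keep the call while you repeat it and try another enzyme, such as Csp6I instead of TaqI and Sau3AI. On stored material, that search is less reproducible than the ratios.

Report a normal result from E2 alone as "no E2 disruption detected". Reserve "presumed episomal" for samples passing all five ratios, flag those with high loads, and keep the women in their usual follow-up for abnormal cytology.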